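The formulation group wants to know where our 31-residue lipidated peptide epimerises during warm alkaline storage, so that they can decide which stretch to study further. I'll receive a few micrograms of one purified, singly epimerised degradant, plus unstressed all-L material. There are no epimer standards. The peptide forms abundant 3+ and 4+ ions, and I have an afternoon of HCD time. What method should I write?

I must pick an acquisition setting with no positive control to tell me whether it works. In that position it's easy to substitute a theory, or the appearance of the control data. Neither shows that the readout will change when the sample does, so a later negative could say more about the setting than about the sample.

For me, the theory would be that fewer mobile protons preserve conformational differences, and the reassurance would be a full ladder from unstressed peptide. Both could lead me to 3+. But in this class of peptide, 3+ can conceal a central site that is visible from 4+. That is an unexplained observation from one sequence, and I couldn't have deduced it. Ignoring it might steer the group away from the very stretch that degrades.

With so little of a similar peptide, I'll select 4+ at 20% normalised collision energy and take about twenty spectra each of degradant and control. I'll scale fragments to their matched total and plot degradant minus control for the doubly charged y series. The largest significant rise should mark cleavage a bond or two C-terminal to the inversion. I'll hand over a window of roughly three residues, or, if nothing rises, say that the site is unlocated and could lie outside positions 11 to 21.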